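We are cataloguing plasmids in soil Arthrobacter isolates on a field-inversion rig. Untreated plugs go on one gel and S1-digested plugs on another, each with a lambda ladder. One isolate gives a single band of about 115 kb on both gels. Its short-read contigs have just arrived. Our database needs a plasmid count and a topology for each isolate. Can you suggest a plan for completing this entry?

Treat that band as a minimum count. Large circles can remain in the well under field inversion too. If one is near 115 kb, S1 will release it to run with the plasmid you already see, and both gels will still show one band.

1. Rerun both treatments side by side with equal loading. Extra brightness after S1 is only a hint, since loading and copy number also affect it.
2. Examine all unplaced contigs, especially those with replication genes. Test candidate circles by outward PCR and sequence the junctions.
3. Make a unique probe for each replicon, check for cross-hybridization, and blot with the wells attached. This is the key test. A retained circle marks the untreated well and the S1 band, whereas a migrating plasmid marks both bands.
4. Establish topology separately, because some circles migrate untreated. Cut once, well away from any putative ends, and expect one full-length fragment from a circle or two shorter ones from a linear molecule.

Until the assembly and gels agree, enter "at least one, about 115 kb, topology unconfirmed."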